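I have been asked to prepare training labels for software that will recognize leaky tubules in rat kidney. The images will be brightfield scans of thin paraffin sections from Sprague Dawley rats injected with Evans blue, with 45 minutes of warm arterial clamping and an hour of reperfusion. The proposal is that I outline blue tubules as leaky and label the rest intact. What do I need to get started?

First I need to get the sections immunostained for albumin, and draw my labels on those. In this preparation, escaped Evans blue cannot be seen by brightfield, although the kidney itself is dark blue. If I went by dye, I would label albumin-filled tubules intact, and the software would faithfully learn my mistake. More images would not repair that.

I also need the brown signal to mean albumin. Hemoglobin can develop the diaminobenzidine without any antibody, so I will request a peroxidase quench, plus injured sections run without primary and with chromogen alone. Uninjured kidneys will show me the light vessel staining and little absorption droplets that must not count.

My positive class will be tubules with brown lumens or diffusely stained cytoplasm, summarized as a percentage per zone. I will call it "albumin-positive," since the stain says nothing about when or how the protein got there.

The dye can stay in the protocol for gross photographs and tracing incoming blood. I will order the antibody staining before I outline anything.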